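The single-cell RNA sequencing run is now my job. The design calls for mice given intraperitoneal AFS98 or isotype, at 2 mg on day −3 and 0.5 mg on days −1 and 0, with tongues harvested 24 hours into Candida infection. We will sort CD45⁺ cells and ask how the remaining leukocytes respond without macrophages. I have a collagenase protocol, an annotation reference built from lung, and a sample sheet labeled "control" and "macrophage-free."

Above all, I must count Langerin⁺ and Langerin⁻ phagocytes separately before accepting those labels. In infected tongue, this schedule should remove most Langerin⁺ dendritic cells (DCs) and leave Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells near control levels. A surviving macrophage cluster will not mean that dosing failed.

Our digest could miss the intraepithelial cells I most need. I will trim off muscle, mince, and incubate for 45 minutes at 37°C with 1 mg/ml trypsin, 2.4 mg/ml collagenase IV and DNase I. I will then strain the suspension and skip the density gradient.

Sequencing gives proportions, so a known fraction of each tongue goes into a tube with counting beads. I will gate live CD45⁺CD11c⁺MHCII⁺ events and draw four subsets using Langerin and CD11b, substituting EpCAM for Langerin when sorting live cells. Cells per tongue equal cell events divided by bead events, multiplied by beads added, and divided by the fraction sampled.

The lung reference needs manual checking. Tongue Langerin⁺ cells are CD64-high yet express Zbtb46, which both Langerin⁻ subsets lack, so I will not call a cluster macrophages from Fcgr1. I will leave the CD11b-low Langerin⁻ subset unassigned, since it is F4/80-high but Batf3-dependent.

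Monocytes will still arrive and enter the CD11b-high Langerin⁻ gate, so I will distinguish them with Ly6C and CCR2. My main comparator must be infected isotype mice, because infection alone lowers Langerin⁺ counts and raises Langerin⁻ counts. I will add uninfected mice with and without AFS98 to see resident depletion directly.

Success means loss of Langerin⁺ cells, confirmed in stained epithelial sheets. If lymphocyte Il17a falls, missing DC-derived IL-1β, IL-6 and IL-23 will be my first explanation, although surviving cells could be functionally altered.

Support for these expectations is slim and covers only this schedule and time point. Partial macrophage loss remains possible, and macrophages outside my gate need their own assessment.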